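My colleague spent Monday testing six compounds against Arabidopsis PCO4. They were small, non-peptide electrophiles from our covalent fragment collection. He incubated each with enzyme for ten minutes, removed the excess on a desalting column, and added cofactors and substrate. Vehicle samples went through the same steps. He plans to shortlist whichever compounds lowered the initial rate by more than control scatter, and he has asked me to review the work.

These compounds are covalent fragments with no resemblance to the peptide substrate. Preincubation misleads with PCO4 when an unreactive substrate mimic binds and leaves the enzyme faster, masking inhibition, and such mimics need to be added together with substrate. Nothing in his set plays that role. Covalent inhibitors also need time to react, so the ten-minute wait serves a purpose. His design is sound. He should divide each rate by the matched vehicle rate, shortlist as planned, and confirm by dose-response using the same incubation time.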